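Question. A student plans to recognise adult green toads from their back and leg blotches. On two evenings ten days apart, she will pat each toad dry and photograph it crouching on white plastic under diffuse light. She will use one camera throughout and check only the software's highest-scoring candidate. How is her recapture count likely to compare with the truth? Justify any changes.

Model answer. Growth is unlikely to alter the blotches, since these are adults photographed ten days apart. More troublesome is that the pattern lies on a rough surface that can fold. Relief casts shadows even in soft light, and software can treat them as markings, while folding conceals real ones.

Here warts and muscles provide the relief, and crouching hides much of the legs. Some returning toads will probably be outranked by strangers, making the count too low. This extrapolates from agile frogs, so it needs checking by ranking verified toad recaptures in a realistically sized database.

For that check she should also photograph the toads submerged and restrained, since water suppresses shine and skin shadows, and a fixed pose exposes the legs consistently. After a separate rinse, an assistant briefly holds each toad by the ankles under shallow, clean water in a plain container, easing the legs back without twisting or fully extending them. She photographs from directly above, once the surface is still, with direct light blocked and no flash.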